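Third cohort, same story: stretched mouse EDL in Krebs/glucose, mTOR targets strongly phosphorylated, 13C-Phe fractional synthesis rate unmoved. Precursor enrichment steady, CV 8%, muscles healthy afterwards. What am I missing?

The medium is my best bet. In Krebs with glucose, stretch can activate mTORC1 in mouse EDL without detectably raising synthesis, so strong phosphorylation doesn't show that the bath supports more translation. Steady phenylalanine enrichment says nothing about the supply of other nutrients.

Switch to carbogen-gassed, high-glucose (25 mM) DMEM with glutamine from preincubation onward. Don't rely on supplementing the Krebs, since synthesis can stay flat even with 1× MEM amino acids. DMEM supplies more amino acids, plus vitamins, but which ingredient matters is unknown. Allow for its unlabeled phenylalanine (0.4 mM), remeasure precursor enrichment and repeat your signaling controls in it.

Timing comes next. Synthesis can lag behind phosphorylation or be held down during loading, so if DMEM doesn't help, try labeling one to two hours after stretch ends. After that, consider a hypoxic core, which can limit synthesis in muscles that look healthy. Smaller EDLs or a 30 °C bath will help.

Before a fourth full cohort, run four to six stretched and control pairs in each medium, plus a few unstretched pairs with and without 100 nM insulin in DMEM. A synthesis response to stretch only in DMEM implicates the medium. A response to insulin alone points to timing or the stretch protocol, while no response to either points to oxygenation or the assay.

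If insulin works and later labeling stays flat in DMEM, believe the result. With your precision, a large effect is unlikely to be hiding, and mTORC1 signaling doesn't always raise bulk synthesis.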